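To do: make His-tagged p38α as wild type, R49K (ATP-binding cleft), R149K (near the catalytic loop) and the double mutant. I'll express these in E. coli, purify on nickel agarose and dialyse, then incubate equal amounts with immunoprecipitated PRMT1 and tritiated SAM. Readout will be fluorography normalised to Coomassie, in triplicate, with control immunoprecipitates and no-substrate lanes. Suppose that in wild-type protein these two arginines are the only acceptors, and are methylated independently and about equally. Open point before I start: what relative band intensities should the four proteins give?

Relative to wild type at 100%, R49K and R149K should each give about 50%, and the double mutant should be at background. These values apply after subtracting the control-immunoprecipitate signal and normalising to Coomassie.

Each arginine supplies about half of the label, and independence means that removing one leaves methylation of the other unchanged. PRMT1 does not methylate lysine, so each substitution removes one acceptor and the pair removes both. Tritiated SAM assays usually label only a small fraction of the substrate, so the remaining site should not gain appreciably from reduced competition.

Both residues lie near the kinase's active site, which makes me wonder whether the substitutions could disturb the protein. However, p38α is only the substrate here, so losing ATP binding or kinase activity would not itself affect the readout. The ratios would shift only if a mutation changed the fold enough to hide the other site or expose a new one. Arginine to lysine keeps the charge and roughly the size, so there is no particular reason to expect that, and Coomassie normalisation handles small differences in the amount loaded.

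The no-substrate lanes will show any signal from the immunoprecipitate itself at that position. With exposures in the linear range, I expect about 1 : 0.5 : 0.5 : 0, with the two single-mutant signals adding up to roughly that of wild type.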